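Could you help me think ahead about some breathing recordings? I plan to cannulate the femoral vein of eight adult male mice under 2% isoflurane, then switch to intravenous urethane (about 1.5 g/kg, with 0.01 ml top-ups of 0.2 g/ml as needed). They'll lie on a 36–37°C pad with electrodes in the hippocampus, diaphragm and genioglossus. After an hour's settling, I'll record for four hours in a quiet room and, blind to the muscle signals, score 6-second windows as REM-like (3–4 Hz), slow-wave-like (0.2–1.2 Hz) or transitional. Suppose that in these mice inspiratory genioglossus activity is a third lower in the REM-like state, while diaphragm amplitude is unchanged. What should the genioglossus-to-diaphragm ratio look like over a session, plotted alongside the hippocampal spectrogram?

Under urethane, the brain alternates spontaneously between REM-like and slow-wave-like states at a steady anaesthetic depth. Episodes typically last minutes, so 6-second windows will resolve them well. With diaphragm amplitude constant, the ratio simply follows the genioglossus.

Could the top-ups impose a pattern of their own? Each delivers 2 mg, roughly 5% of the initial dose for a 25–30 g mouse. That might briefly favour the slow-wave-like state or nudge the baseline, but neighbouring episodes share nearly the same drug level, so their contrast should survive.

Expect a noisy, rounded square wave locked to the spectrogram. If you normalise each mouse's slow-wave-like ratio to 1, the trace will sit near 1 while power is concentrated at 0.2–1.2 Hz, fall to about 0.67 when the 3–4 Hz band takes over, and recover as slow activity returns. Transitional windows should lie in between. Raw ratios will differ with electrode placement, but the dips should recur with each REM-like episode throughout the four hours.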